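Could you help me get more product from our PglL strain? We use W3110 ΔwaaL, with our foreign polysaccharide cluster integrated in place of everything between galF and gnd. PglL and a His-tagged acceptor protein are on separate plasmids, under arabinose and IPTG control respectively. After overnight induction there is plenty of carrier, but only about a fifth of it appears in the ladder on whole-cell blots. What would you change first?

I would start with glycan supply and expression balance. Poor conversion in K-12 can come from leftover native O-antigen genes when waaL is the only deletion, and in those hosts removing wbbH through wbbL is worth trying early. That block lies between galF and gnd, so your integration has already removed it. Keep your host and troubleshoot in the ordinary way.

1. Establish a reliable baseline. Load equal cell equivalents and take an unsaturated anti-His exposure. Calculate G/(G+U), where G is the entire ladder and U is the unmodified band, both corrected for background. Check that the ladder reacts with glycan-specific serum and disappears without PglL.

2. Check glycan production. Supply waaL on a plasmid in a test culture and immunostain for the polysaccharide, alongside cells lacking the cluster. A single chromosomal copy may provide too little. If staining is weak, check the cluster's promoter and the genes for initiation and precursor supply. Good staining demonstrates synthesis, although transfer may still be poor.

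3. Vary arabinose while holding IPTG constant. Follow growth and, if you can detect it, PglL in the membrane fraction. Too little enzyme limits transfer, while too much of a membrane protein can burden the cells.

4. At the best arabinose level, lower IPTG stepwise. Your abundant carrier may be outrunning the supply of glycan. Confirm that it reaches the periplasm, where PglL acts.

5. Compare a few harvest times at 30 °C, then repeat the best condition from independent colonies.

6. Purify the leading candidates and assay conjugate sugar per litre. Making less carrier can improve the percentage without giving you any more product, so let yield decide.

Once the yield is reproducible, use that pilot to set your culture volume and column size.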